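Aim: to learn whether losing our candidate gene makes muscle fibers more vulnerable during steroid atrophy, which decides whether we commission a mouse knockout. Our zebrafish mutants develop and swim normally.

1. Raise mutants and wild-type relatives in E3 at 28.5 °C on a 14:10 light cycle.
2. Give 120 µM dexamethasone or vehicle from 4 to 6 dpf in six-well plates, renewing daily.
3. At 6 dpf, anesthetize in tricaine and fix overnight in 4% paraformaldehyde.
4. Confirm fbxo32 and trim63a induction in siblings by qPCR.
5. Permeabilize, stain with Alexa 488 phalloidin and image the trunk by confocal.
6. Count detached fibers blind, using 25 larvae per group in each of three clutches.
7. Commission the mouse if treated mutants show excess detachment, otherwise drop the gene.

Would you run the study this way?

What does a detached fiber actually record? Phalloidin shows filamentous actin, so I would see a fiber that has pulled away from the myoseptum and retracted. That generally takes both a weak attachment and enough force to break it. Dexamethasone mainly shifts protein turnover toward loss, making fibers thinner, and a badly wasted fiber can remain attached at both ends.

I first wonder whether two days of treatment is enough. Induction of fbxo32 and trim63a would show that the drug arrived and engaged the atrophy program, so I see no reason to alter the dose, although those transcripts cannot show that muscle was lost. Poor stain penetration or rough handling could mimic gaps, but retracted fibers have a recognizable shape, and the vehicle groups share the same processing. Those groups would also expose any baseline defect hidden by normal swimming.

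The harder problem appears when I picture the result for a gene that really does protect muscle. These larvae spend two days in still water, swimming in brief, undemanding bouts, and are then anesthetized before fixation. Nothing deliberately loads their attachments. Fragile mutants could therefore score near zero, as could mutants that simply waste faster. That is exactly what I would see if the gene were irrelevant, and the qPCR would look reassuring in every case. Excess detachment would be informative, but step 7 also treats its absence as decisive.

I am fairly confident that the plan risks discarding a relevant gene, so I would run it with two changes. First, I would give a subset of all four groups a standardized load before fixation, such as swimming in methylcellulose, calibrated to detach fibers in a known fragile control while largely sparing untreated wild types. Second, I would measure fiber cross-sectional area in confocal stacks from the unloaded larvae. I would commission the mouse if steroid worsens either measure more in mutants, and drop the gene only if both challenges demonstrably worked and neither revealed a difference.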